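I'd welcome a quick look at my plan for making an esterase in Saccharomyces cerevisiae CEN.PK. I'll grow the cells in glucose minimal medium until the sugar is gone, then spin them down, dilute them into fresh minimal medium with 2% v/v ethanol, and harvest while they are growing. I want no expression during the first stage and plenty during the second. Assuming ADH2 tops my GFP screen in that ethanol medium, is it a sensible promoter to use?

Yes, go ahead with ADH2. It disappoints in CEN.PK when cells are left in a minimal-medium glucose batch to consume their own ethanol, and an ethanol screen misleads for that process. You are moving the cells into fresh ethanol medium, where post-shift cells switch ADH2 on rapidly, so your screen matches your production stage. ADH2 also stays off on glucose, as you require. Clone the esterase behind it, carry out the transfer as planned, and assay the enzyme at harvest as you normally would.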